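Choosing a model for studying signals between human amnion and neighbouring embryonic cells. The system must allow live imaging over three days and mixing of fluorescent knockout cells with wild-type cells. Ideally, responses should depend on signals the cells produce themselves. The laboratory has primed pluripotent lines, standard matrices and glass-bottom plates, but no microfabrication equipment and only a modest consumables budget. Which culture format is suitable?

I'd use coated glass with a dilute matrix overlay, where primed cells form amnion-like tissue beside pluripotent, mesoderm-like and germ cell-like cells without added BMP4.

1. Coat the glass with 1% Geltrex for at least an hour at 37°C.
2. Plate around 30,000 cells/cm² with 10 µM Y-27632, including 10 to 20% fluorescent knockouts. Run labelled wild-type mixtures as controls.
3. About 2 hours later, start daily mTeSR with 4% Geltrex, keeping the inhibitor until 24 hours after seeding. An early overlay favours the mixed cysts you need, whereas a next-day one gives mostly uniform epiblast-like or amniotic cysts. Pilot the timing with your line.
4. Image many positions every 20 to 30 minutes, since cysts vary, then stain for ISL1 and SOX2, or SOX17, TFAP2C and NANOG for germ cells.

If you need to control which cells send the signal, pre-differentiate amnion-like cells with BMP4, wash thoroughly and add pluripotent cells. That flat co-culture is easier to track, though less embryo-like.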